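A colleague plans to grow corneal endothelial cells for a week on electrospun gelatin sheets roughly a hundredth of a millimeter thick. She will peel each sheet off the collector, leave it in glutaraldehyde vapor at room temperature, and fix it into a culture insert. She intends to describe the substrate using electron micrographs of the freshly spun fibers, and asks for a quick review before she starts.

The plan needs images of the finished substrate. Bare gelatin this thin can swell and fuse in the humid vapor, and it can be difficult to mount. When spun on a much thicker mat of polyvinylpyrrolidone (PVP) fibers, it keeps its fiber shape and diameter through one to two hours of treatment. The PVP collapses into a brittle film that can carry the sheet into the insert and then dissolve.

Her bare sheets might come through equally well, so she should prepare bare, foil-backed and PVP-backed pieces in one session, using about 175 µm of PVP. Each goes into its own identical closed jar in a fume hood, over 25% glutaraldehyde for 90 minutes. That exposure keeps backed gelatin stable in buffered saline beyond a week, which an hour does not. She should compare fiber diameter and pore area before treatment, after it and after washing, mounting the pieces dry and quenching them before any cells are added.

If the bare sheets remain fibrous and mount whole, she can keep them. If they fuse or tear, she should try PVP first.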